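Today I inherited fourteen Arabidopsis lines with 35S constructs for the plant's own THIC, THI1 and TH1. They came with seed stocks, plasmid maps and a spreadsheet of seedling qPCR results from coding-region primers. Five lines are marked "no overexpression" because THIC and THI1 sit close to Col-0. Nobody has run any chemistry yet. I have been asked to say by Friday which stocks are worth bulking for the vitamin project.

Each spreadsheet value is native message plus transgene message, and the native share can shrink once the pathway speeds up. So those five could hold upwards of ten times the usual free thiamin. I'm tempted to trust THI1 as an independent check, since it lacks the riboswitch that represses THIC, but it can apparently drop as well.

What would separate that from silencing? I need to find a transcribed stretch unique to each construct on the maps and put primers there. Col-0 should give nothing, and a weak confirmed overexpressor will be my calibrator. I'll order native-only UTR primers too, since the repression explanation has little direct support.

I also need chemistry. I'll sow all fourteen and split each plate between RNA and LC–MS/MS at the same hour. I want separate values for thiamin, its monophosphate and its pyrophosphate, plus their sum. I'll include the precursors, because plentiful HET with scarce HMP would suggest a pyrimidine shortage.

On Friday I'll recommend keeping the five, relabelled "transgenes possibly active, thiamin possibly much elevated, awaiting assays."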